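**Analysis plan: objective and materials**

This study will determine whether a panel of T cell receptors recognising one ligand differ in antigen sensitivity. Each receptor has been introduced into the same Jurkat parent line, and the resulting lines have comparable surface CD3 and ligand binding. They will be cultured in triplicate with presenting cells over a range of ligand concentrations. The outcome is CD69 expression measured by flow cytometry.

The primary analysis will use cultures stopped at 4 hours. The conventional overnight endpoint allows weaker receptors to approach the same CD69 plateau as stronger ones, and can conceal roughly an order of magnitude in sensitivity at some doses. Any 20-hour data will serve only to describe catching up.

Because this timing has not been widely validated, a pilot will cover 2, 4, 6 and 20 hours. The endpoint will be moved if the strongest line is not both above background and still rising at 4 hours.

CD69 intensity and percentage positive will be calculated for live Jurkat cells, excluding presenting cells. Vehicle and receptor-negative controls will define background. Differences will be attributed to receptors only where responses to plate-bound anti-CD3, given for the same duration, are comparable.

For each pair, we will report the concentration required by the weaker receptor divided by that required by the stronger for an equal response. Apparent ties will prompt earlier sampling or measurement of CD3ζ phosphorylation before any statement of equivalence.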